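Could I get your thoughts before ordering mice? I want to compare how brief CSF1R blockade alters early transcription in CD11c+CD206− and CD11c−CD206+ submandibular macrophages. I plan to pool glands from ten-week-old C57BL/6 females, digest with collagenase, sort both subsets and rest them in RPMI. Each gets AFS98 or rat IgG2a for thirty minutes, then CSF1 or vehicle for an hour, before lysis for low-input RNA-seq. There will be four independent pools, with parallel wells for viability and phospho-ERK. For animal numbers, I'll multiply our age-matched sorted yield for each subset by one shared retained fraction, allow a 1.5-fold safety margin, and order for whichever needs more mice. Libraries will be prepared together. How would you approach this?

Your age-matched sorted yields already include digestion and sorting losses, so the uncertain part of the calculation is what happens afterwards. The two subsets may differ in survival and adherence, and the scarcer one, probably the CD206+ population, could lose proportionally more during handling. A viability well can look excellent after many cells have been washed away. Still, your margin covers retention down to two thirds of the assumed value. Is there anything here likely to push one subset far beyond that? The obvious candidate is AFS98. Given to mice for days, it can deplete subsets unequally, in a pattern that varies between labs and needs checking for each regimen. Your mice are untreated, however, and the cells meet antibody only after sorting, for ninety minutes. It cannot alter the sorted yields and has little time to kill cells. What remains is brief, identical handling, for which a shared allowance is reasonable.

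The isotype and vehicle arms share any transcription caused by digestion, and phospho-ERK will show whether signaling and blockade work. I would order as you propose, counting the parallel wells in the cell requirement, and run the four pools with the 1.5-fold margin.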